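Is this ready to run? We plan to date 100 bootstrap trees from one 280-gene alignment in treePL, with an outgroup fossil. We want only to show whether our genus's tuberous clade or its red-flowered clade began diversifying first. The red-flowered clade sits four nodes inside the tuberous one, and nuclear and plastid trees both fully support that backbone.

Most people would ask about conflict between genomes, but yours agree.

What caught my eye was that all your replicates descend from one processed dataset. Repeats reveal nothing about a step that was done only once. In brain imaging, resampling participants after one run of a randomly started denoiser conceals variation that can reverse a ranking of methods. Likewise, reassembling and realigning the same reads can move a treePL age far outside its bootstrap interval while leaving relationships intact.

To hurt you, though, such a shift would have to swap your two nodes, and one is the ancestor of the other. However the branches stretch, a descendant cannot predate its ancestor. Both ages might move a long way, but the tuberous crown will still come first.

Go ahead with your single alignment, and present the order as following from the well-supported nesting.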